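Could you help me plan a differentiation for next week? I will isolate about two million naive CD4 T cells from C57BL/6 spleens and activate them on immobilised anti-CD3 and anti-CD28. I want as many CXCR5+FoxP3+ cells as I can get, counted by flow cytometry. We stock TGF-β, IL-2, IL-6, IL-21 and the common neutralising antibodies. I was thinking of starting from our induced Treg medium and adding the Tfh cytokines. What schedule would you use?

Use TGF-β as your only cytokine, and give it at activation. Your proposed mixture contains supplements that work against each marker. Extra IL-2 holds CXCR5 down, while IL-6 together with IL-21 leaves almost no FoxP3+ cells at day 3.5.

1. Coat flat-bottom 96-well plates with anti-CD3 and anti-CD28, each at 2 µg/mL.
2. Put 4×10⁴ naive cells in 200 µL into each well. Your preparation will fill about 50 wells. Resist pooling them into a denser culture, as other densities have not been established.
3. Have 5 ng/mL TGF-β in the seeding medium. Adding it the next morning gives you FoxP3 but very little CXCR5.
4. Include anti-IFN-γ and anti-IL-4 from the same moment. The customary starting dose is 10 µg/mL each, and your lots may need titration.
5. Omit IL-2, IL-6 and IL-21. Omit anti-IL-2 too, because the IL-2 the cells make supports FoxP3 and still allows CXCR5.
6. Reserve wells that receive everything except TGF-β, for setting gates.
7. Stain for CXCR5 and intracellular FoxP3 on day 3.5. Expect roughly 40% double-positives within a mixed population. An earlier sample catches them while they are still emerging.
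8. If you replate, supply TGF-β again, or CXCR5 will drop markedly.

Performance across different sera is uncertain. If you change yours, run replicate wells of this recipe, the recipe without TGF-β, and three separate additions: 40 ng/mL IL-2, 10 µg/mL anti-IL-2, and your usual IL-6 plus IL-21. The day 3.5 counts tell you which yields most, though they cannot tell you why or whether the cells suppress. Adopt an addition only if it wins repeatedly. Should nothing exceed the wells without TGF-β, check that cytokine's timing and activity before going further.

For next week, seed the cells straight into TGF-β, anti-IFN-γ and anti-IL-4.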